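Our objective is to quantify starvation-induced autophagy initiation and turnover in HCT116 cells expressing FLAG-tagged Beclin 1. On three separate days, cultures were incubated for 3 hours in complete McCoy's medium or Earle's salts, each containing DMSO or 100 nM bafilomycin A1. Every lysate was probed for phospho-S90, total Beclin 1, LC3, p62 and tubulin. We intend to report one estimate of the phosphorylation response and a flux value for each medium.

Half of the phosphorylation samples received bafilomycin at an exposure that can induce phospho-S90 without starvation. Pooling them with the DMSO samples, or using treated fed cells as the reference, could understate the response.

**Primary endpoint.** With P defined as phospho-S90 over total Beclin 1, we will report P(starved, DMSO)/P(fed, DMSO) for each day. No bafilomycin lane will enter this estimate.

**Drug effect.** We will separately report P(fed, bafilomycin)/P(fed, DMSO), because its size is poorly established. We will not assume additivity. If it approaches the primary endpoint, we will seek a shorter exposure that still accumulates LC3-II.

**Mechanistic control.** Additional fed cultures will receive 5 mM N-acetylcysteine for 1 hour before bafilomycin or DMSO. Suppression of the induced band would support a role for reactive oxygen species, which remains tentative. These cultures will be excluded from flux estimates.

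**Flux.** Within each medium, we will subtract LC3-II/tubulin with DMSO from LC3-II/tubulin with bafilomycin. Because the drug might inflate basal flux, p62 loss in DMSO samples will serve as a cross-check.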